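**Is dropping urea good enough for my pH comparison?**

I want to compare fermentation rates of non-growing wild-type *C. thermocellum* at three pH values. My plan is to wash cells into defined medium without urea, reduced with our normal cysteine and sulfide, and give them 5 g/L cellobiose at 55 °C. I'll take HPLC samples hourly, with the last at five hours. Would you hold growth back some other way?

**Best answer**

I'd do it your way. The trouble with dropping urea comes at about the one-day mark, when fermentation winds down with something like half the cellobiose still in the bottle. Anyone running for days has to plan around that. Your last sample is at five hours, so you'll be finished long before it happens.

You may see sulfur limitation suggested for longer runs. You don't need it, and your cysteine and sulfide would undermine it by supplying sulfur.

Here is how I'd run yours:

1. Make urea-free medium at each pH, with your usual reductants. Have the bottles anaerobic and at temperature before adding cells.
2. Take one growing culture and wash it anaerobically in urea-free medium, so leftover nitrogen doesn't keep growth going.
3. Split it among replicate bottles at equal density. Add a complete-medium control to confirm that the cells tolerated handling, and sugar-free controls to measure background products.
4. Sample at zero and then hourly. Check that OD600 is level during the period you analyze and that each pH stays near its target.
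5. Quantify glucose along with cellobiose, acetate, ethanol and lactate. Cellobiose that ends up as free glucose disappears from its own peak without being fermented.
6. For each hour, take the moles of cellobiose lost and subtract half the moles of glucose gained. Divide by biomass and time for your rate, and use the same corrected amount as the denominator for yields.
7. Compare the pH treatments over the same hours, and state the medium and assay length when you write it up.

Keep your reductants, leave out the urea and run the five-hour comparison.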